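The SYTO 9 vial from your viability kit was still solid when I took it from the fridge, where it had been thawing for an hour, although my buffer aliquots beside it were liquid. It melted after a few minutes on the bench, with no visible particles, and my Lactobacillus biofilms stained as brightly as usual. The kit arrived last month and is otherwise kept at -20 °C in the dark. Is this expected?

Yes, this is expected. SYTO 9 is supplied in DMSO, which freezes at about 18 °C, so it stays solid in a fridge while aqueous buffers are liquid. Melting on the bench without particles and staining as brightly as usual both indicate that the dye is fine.

Next time, you can skip the fridge:

1. Take the vial straight from the freezer and leave it at room temperature, protected from light, for about 15 to 20 minutes. If the room is cool, warm it in a gloved hand.
2. Let it thaw and warm fully before opening, since DMSO readily absorbs moisture, which can shorten the dye's life.
3. Mix it and spin it briefly to collect the liquid from the cap.
4. Keep it off ice while you work, or it will freeze again. Make your aqueous working solution fresh that day.
5. Cap the stock tightly and return it to -20 °C in the dark.

The same applies to the propidium iodide if your kit supplies it in DMSO. If you stain often, small aliquots will save repeated thawing and opening.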